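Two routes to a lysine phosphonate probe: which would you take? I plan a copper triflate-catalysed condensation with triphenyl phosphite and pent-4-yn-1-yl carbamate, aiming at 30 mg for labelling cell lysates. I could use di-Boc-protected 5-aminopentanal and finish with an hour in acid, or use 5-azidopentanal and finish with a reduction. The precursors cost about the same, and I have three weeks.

Best answer: Ask what that quick acid deprotection implies about the earlier step, which also uses an acid. A group that leaves readily on request may also leave beforehand, and in a molecule able to bite its own tail, that can divert most of the starting material.

Your first aldehyde need only lose one Boc to become a compound that cyclises. Whether the Lewis acid really does this is unconfirmed, but the condensation gives 5% or less. You would save days on deprotection and have hardly anything to deprotect.

Go with 5-azidopentanal and expect about 60–70% for the condensation. The alkyne survives alongside the azide under these copper(II) conditions, as long as you add no reductant. Run it in dichloromethane for 16 hours at room temperature. That pairing is for triphenyl phosphite, and a later 4-acetamidophenyl version would need boron trifluoride etherate in acetonitrile.

Wash out inorganic azide beforehand, work small behind a shield, and never distil the aldehyde, which could explode. To free the amine, give it about 72 hours with polymer-supported triphenylphosphine in THF, include water for hydrolysis, and filter away the resin.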